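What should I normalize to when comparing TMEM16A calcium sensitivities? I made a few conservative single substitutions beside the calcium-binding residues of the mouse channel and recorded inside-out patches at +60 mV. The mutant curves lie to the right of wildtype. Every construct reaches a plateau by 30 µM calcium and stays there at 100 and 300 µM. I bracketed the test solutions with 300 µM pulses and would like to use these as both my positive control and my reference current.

The standard choice is a high calcium pulse, and its weakness is that it relies on a reasonably functional calcium site. Severe mutations can push the EC50 into the millimolar range or abolish the response, making working channels appear to be missing. In that situation, you would confirm their presence with the activator least disturbed by the mutations, which for TMEM16A is generally millimolar cadmium.

Your constructs all level off by 30 µM, however, and your reference is ten times higher. Calcium plainly opens every one and saturates its response, so use your 300 µM pulses for both purposes. Another ion would add nothing to this comparison.

Subtract the current in calcium-free solution, then divide each response by the average of its neighboring reference pulses to allow for rundown. Fit each patch with I = Imax/[1 + (EC50/c)^h], where c is free calcium and h is the Hill coefficient. Finally, compare log EC50 between constructs, treating each patch as one observation.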